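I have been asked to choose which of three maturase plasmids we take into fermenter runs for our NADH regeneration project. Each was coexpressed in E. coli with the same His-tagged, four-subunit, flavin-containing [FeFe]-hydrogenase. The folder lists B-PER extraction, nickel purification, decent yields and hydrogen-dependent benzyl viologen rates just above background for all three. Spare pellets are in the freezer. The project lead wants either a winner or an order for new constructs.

I cannot rank plasmids on these rates. Every sample went through detergent, which can cut the activity of such a complex by tens of times while leaving it purifiable. Good maturation could be hidden in any of them.

I will re-extract the spare pellets by sonication, using nitrogen-saturated buffers and argon flushing to control oxygen. Each litre's cells get 10 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, with lysozyme and DNase I. I will pulse at 20% amplitude, 5 seconds on and 5 off, below 10 °C until protein release plateaus, then clarify and purify promptly.

Only one enzyme underpins this approach, so I will split a pellet to check it against B-PER with matched additives. I will also test fresh dithionite against none, resin permitting.

Then I can rank by activity per milligram in extract and eluate, and confirm NAD reduction separately, since dyes cannot establish it. New constructs can wait until then.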